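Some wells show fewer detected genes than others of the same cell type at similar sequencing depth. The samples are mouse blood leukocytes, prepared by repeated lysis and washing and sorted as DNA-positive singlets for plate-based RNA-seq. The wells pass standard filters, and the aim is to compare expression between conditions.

Suspect co-sorted red cells, which DNA gating cannot exclude and whose globin transcripts use up reads. Around four in ten wells may be positive, a few heavily, so outlier removal is costly. This rate is not well established, so determine yours.

Calculate log(normalised counts per million + 1) for Hba-a1, Hba-a2, Hbb-bs and Hbb-bt, and average within wells. Plot a histogram, divide it at the dips, and add the resulting categories to your model. If there are no dips, adjust for the average directly. Preserve recognisable leukocytes with adequate non-globin coverage.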